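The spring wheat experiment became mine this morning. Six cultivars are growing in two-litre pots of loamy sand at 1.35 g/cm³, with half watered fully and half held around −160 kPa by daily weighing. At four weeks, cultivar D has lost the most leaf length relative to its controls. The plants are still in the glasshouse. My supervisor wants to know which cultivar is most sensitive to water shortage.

D is tempting, but withholding water probably changed soil strength too. Low bulk density is no protection, since soil like this can approach 1 MPa by −200 kPa, about three times its wet value. Well-watered wheat already loses leaf length and tillers at 0.75 MPa. D might simply react most to impeded roots.

My first job is therefore to probe both treatments with a 2 mm, 30° cone and tie resistance and matric potential to pot weight. At harvest I will look for thickened roots at equal nitrate, and see whether watering explains much transpiration beyond shoot mass and root length density.

The most telling check needs new plants. I will stand sand columns in nutrient solution, keeping the water table 30 cm down, and grow all six cultivars with either 17 kg on a 14 cm disc or a foam dummy. If the leaf length ratios follow the pot ranking, that indirectly supports impedance.

Today I can only tell my supervisor that D appears most sensitive to moderate drying, quite possibly through hardening. Its sensitivity to water shortage remains undemonstrated.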